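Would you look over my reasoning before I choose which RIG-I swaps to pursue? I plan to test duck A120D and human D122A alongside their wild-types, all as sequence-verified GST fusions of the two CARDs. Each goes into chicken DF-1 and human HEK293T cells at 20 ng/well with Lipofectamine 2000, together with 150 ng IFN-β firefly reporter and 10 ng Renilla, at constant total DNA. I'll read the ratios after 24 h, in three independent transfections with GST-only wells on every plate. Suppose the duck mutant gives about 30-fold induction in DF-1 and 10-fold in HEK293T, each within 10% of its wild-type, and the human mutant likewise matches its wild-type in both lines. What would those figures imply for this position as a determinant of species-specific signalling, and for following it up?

The obvious reading is that this position makes little difference. Giving the duck CARDs the human residue leaves their activity unchanged in both lines, and the reverse swap does the same for the human CARDs. If the residue set species preference, I would expect at least one swap to shift the balance between chicken and human cells, and neither does.

What could undo that? With point mutants, my first thought is whether the protein is actually made, since a correct sequence doesn't guarantee a stable product and you haven't included a blot. But missing protein would give you a loss of signal, down towards the GST-only wells. Your duck mutant gives 30-fold and 10-fold induction, and the human mutant keeps up with its own wild-type. They must be producing functional protein, and there is no defect here for failed expression to explain.

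Could a difference in abundance be hiding a difference in activity? A mutant would have to be less abundant but more potent, or the reverse, by just enough to land within about 10% of wild-type. To conceal a species effect, that compensation would also have to differ appropriately between the two lines. That is too much coincidence to plan around, particularly with the reciprocal swap telling the same story.

The 30-fold versus 10-fold difference doesn't implicate this residue either, because the duck wild-type shows it too. The informative comparison is mutant against wild-type within each line, where both share the same host machinery and transfection conditions.

So the first reading holds. Exchanging alanine and aspartate at duck 120 or human 122 has no appreciable effect on CARD-driven IFN-β reporter activation, and this position alone does not account for species-specific signalling in your assay. I wouldn't hold up that decision for an expression blot. Move this pair down the list and put your effort into the other swaps.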